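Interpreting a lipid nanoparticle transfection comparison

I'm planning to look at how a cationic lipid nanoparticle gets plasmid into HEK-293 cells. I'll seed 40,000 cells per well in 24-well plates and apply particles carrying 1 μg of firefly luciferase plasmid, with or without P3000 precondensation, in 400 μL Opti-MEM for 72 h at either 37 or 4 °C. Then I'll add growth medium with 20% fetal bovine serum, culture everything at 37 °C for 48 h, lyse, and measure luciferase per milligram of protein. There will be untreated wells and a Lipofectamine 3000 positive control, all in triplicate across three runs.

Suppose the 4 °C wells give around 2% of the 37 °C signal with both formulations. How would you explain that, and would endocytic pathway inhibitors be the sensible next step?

I start with what these cells endure: three days at 4 °C in reduced-serum medium with cationic lipid. Endocytosis stops within minutes, but ion pumps also slow and microtubules disassemble. Over 72 hours, I would expect HEK-293 cells to swell, detach and largely die, especially if the bicarbonate-buffered medium turns alkaline without CO2. Meanwhile, the warm cells keep dividing and expressing. That difference could easily produce a fiftyfold gap. Normalising to protein won't fix it, because injured cells and residual serum contribute protein without making much luciferase.

I also notice that no wash is described. Healthy cells could internalise the remaining particles during the 48 hours of rewarming, even if serum reduced uptake. Such a persistently low signal therefore points towards damage.

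I would attribute the 2% mainly to prolonged cold injury, which leaves the entry route unresolved, so inhibitors are premature. First I would expose cells for roughly 1 to 4 hours at each temperature in HEPES-buffered medium, remove surface particles with a heparin wash, and measure viability and labelled-plasmid uptake. I would also include cells chilled, rewarmed and then transfected. If those express normally while uptake in the cold stays low, endocytic inhibitors become sensible.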